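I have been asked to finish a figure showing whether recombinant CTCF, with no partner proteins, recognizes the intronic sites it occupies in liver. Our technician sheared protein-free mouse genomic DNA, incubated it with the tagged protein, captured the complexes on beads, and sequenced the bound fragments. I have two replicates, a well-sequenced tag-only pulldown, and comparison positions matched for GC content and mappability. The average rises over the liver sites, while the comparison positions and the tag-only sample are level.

My first thought is that I would distrust this shape if it came from ChIP on cells. In that setting, CTCF sites have distinctive chromatin that can yield more DNA than its surroundings, and unbound positions need not share the effect. I would need matched input at both sets of positions before interpreting a small peak.

Here, though, the DNA was free of protein when it was sheared. There were no nucleosomes or crosslinked complexes to make the liver sites easier to recover, so that explanation does not apply. Ordinary sequence effects and sticking to the beads are addressed by the matched positions and the tag-only sample.

I will make the figure in the standard way. I will deduplicate each replicate, scale by library size, and plot the mean coverage for both sets of positions beside the tag-only curves. Then I will call peaks against the tag-only library and check that they center on the CTCF motif. If the replicates agree, the legend will say that CTCF preferentially binds these sequences in vitro.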